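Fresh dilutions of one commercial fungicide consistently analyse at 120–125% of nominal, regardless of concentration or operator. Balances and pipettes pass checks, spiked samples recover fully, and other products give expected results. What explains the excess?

The product may well be stronger than its label says. That raises every dilution by the same proportion, and balance, pipette and recovery checks won't reveal it. Your excess is beyond normal manufacturing tolerances, though, so rule out a density error too. If you pipette a liquid product but calculate from its % w/w as though it weighed 1 g/mL, a density of 1.20 to 1.25 gives exactly this excess. For example, 40% w/w at 1.23 g/mL contains 492 g/L, not 400. I'd check in this order:

1. Compare the worksheet's units with the label, then weigh 1 mL of well-mixed product using a positive-displacement pipette, or look up its density in the safety data sheet. If that accounts for the gap, correct the nominal.
2. Test the calibration standard against a fresh, independent one. A stock at 80 to 83% of its assumed strength gives this bias, yet spikes made from it still recover fully.
3. If the active is a salt, confirm that the label and laboratory report the same form. Propamocarb hydrochloride and its free base differ by about 1.19-fold.
4. Assay three well-mixed portions of your product, alongside a thoroughly shaken, unopened container from another batch. Yours may have been supplied overstrength, or been concentrated by evaporation or earlier withdrawals from a settled bottle.

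Before accepting a high assay, look for a co-formulant affecting the measurement. Standard addition to the diluted product reveals signal enhancement, while a different column or wavelength can expose an overlapping peak.

Once the analysis is verified, recalculate earlier endpoints using the corrected or measured concentrations, since the old nominals would overstate potency. Prepare future dilutions from the measured content, and assay each new pack, as the correction may not carry over.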